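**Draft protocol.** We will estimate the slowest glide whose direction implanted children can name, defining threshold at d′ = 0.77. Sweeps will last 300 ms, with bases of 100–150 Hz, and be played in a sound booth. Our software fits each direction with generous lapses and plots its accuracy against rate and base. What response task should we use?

**Comments.** The obvious choice, "up or down?", lets an irrelevant property into the answer, and anything that pushes responses one way can pass for perception. High sounds attract "up" even with a roved base, so steep falls get mislabelled. That is the usual reason for preferring odd-one-out sweeps that share a range.

The damage to thresholds, however, comes when they are read high on the curve. Yours is read low, where the two tasks give similar values on the limited evidence available. Since you want naming, use the ordinary task.

1. Play one sweep per trial and ask "up or down?"
2. Shuffle doubling rates from 0.17 to 11 octaves/s, with ten trials per rate and direction.
3. Bracket each child's transition, expecting an average near 2.5 octaves/s.
4. Review the usual output and report the threshold as defined.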